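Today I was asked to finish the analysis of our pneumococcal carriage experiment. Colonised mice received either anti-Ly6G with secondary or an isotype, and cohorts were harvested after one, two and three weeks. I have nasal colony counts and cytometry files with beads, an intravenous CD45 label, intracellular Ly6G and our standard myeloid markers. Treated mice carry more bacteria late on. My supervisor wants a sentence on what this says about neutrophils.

Before writing it, I need to know which neutrophils we lost. Weeks of these injections can keep Siglec-F+ cells low in the nose with only patchy effects on Siglec-F− cells. A combined figure would then understate the first loss and exaggerate the second. The evidence is narrow and other groups' experience varies, so I'll look before assuming anything.

I'll start from live singlet leukocytes without the intravenous label, take CD11b+ Ly6G+ events, and draw the Siglec-F boundary from the fluorescence-minus-one tube. I must make sure no earlier gate throws away Siglec-F+ or CD11c+ cells.

My table gets a row for each subset at each week, plus totals. Every row needs an absolute count, a percentage, and depletion with its confidence interval, calculated as 100 × (1 − average treated count / average isotype count that week).

If only the positive subset stayed down, I'll write that the extra bacteria implicate it in controlling carriage. I can't give it sole credit, since the antibody targets both. If both fell, my sentence must cover both.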